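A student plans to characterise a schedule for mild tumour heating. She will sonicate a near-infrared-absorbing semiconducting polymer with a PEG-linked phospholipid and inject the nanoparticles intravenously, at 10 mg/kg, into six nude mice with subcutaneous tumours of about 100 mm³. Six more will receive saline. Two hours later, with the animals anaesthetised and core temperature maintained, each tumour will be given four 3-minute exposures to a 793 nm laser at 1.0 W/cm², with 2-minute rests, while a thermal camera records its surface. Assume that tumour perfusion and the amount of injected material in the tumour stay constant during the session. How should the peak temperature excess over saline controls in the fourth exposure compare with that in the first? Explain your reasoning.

The excess over saline depends on how much light the particles absorb and how quickly the tissue loses heat. Laser power, particle content and perfusion are constant, leaving changes in the absorber and leftover heat to consider.

Bleaching would weaken later exposures, and it is a real problem for small dyes such as indocyanine green. Semiconducting polymers packed into nanoparticles are generally far more photostable, and rapidly convert absorbed energy into heat. Twelve minutes in total at 1.0 W/cm² and mild temperatures is unlikely to reduce their absorbance appreciably.

A tumour this small has a thermal relaxation time of roughly one to two minutes. Each exposure therefore brings it close to a plateau, and although cooling between exposures is incomplete, most leftover heat dissipates before the next peak. As a rough estimate, carryover adds 10% or less.

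The peak excess in the fourth exposure should therefore be about the same as in the first, or slightly higher because of residual warmth.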